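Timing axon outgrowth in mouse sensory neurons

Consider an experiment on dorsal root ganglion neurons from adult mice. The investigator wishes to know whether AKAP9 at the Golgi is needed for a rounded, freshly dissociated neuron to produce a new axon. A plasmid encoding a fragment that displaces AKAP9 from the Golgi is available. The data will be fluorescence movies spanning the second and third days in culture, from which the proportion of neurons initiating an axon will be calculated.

Begin with CRISPR knockout for recordings of this length. In cultured adult rat dorsal root ganglion neurons, the displacing fragment reduces long-term viability enough to spoil long movies, and dying cells can be misread as failing to initiate. Expect the same risk in mouse cultures, and check for it. The following conditions come from rat neurons and may need adjustment.

1. Nucleofect freshly dissociated cells with a BFP-marked Cas9 construct targeting mouse AKAP9 and a membrane GFP. Use 0.5–1 µg of each, with no more than 2 µg in total.
2. Prepare controls with a non-targeting guide and equal DNA, since the plasmid itself could impair growth.
3. Stain sister coverslips for AKAP9 and the Golgi marker GM130 at 48 hours. Rat axons normally start at 24–30 hours, when depletion is not assured, so stain then as well if early failures will be interpreted.
4. Acquire frames every 10–20 minutes with 20–50 ms exposures. Limit each recording to 10–24 hours, using staggered windows such as 24–40 and 48–64 hours.
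5. Score initiation blind among living neurons that began without an axon. Record deaths as a separate outcome.
6. Follow the same marked neurons from 24 hours until a day after the endpoint, comparing survival between groups.
7. Repeat any apparent defect with an independent guide.

Knockout is workable to 64 hours in rat neurons, but has not been shown to improve survival. The harm may come from the fragment itself or from the loss of Golgi AKAP9, and in the latter case knockout might only postpone it. Step 6 reveals whether and when cells die. It cannot identify the cause, because knockout may deplete the protein more slowly and less completely.

Reserve the fragment for short readouts in cells confirmed to be healthy. Accept an initiation defect only when Golgi AKAP9 falls, controls grow axons and knockouts survive as well as controls.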